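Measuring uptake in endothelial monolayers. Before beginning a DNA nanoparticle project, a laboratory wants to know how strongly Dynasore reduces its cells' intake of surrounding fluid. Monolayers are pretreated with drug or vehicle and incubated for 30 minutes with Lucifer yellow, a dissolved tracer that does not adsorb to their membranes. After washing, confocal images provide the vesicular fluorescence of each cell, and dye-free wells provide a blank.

Use the ordinary comparison: subtract the blank, divide mean treated fluorescence by mean vehicle fluorescence, and report that fraction across independent cultures. More is needed when cargo attaches before entering, as anchored DNA particles do. Pretreatment can then lower the amount attached, making entry seem more strongly blocked than it is. Lucifer yellow, however, arrives dissolved in the engulfed liquid and has no attachment step to lose. At equal dye concentration and exposure time, a smaller vesicular signal in healthy cells can be read directly as reduced net fluid uptake.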